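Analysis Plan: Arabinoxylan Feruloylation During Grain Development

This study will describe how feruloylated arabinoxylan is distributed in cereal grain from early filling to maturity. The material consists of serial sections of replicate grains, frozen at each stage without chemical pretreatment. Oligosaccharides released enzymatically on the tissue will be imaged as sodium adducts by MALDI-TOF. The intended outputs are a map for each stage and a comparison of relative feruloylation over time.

The primary analysis will use sections digested with both GH11 xylanase and acetylxylan esterase at every stage. Xylanase alone is inadequate where young tissue is highly acetylated, because the M+2 isotopes of m/z 743 and 875 obscure the much weaker feruloylated ions at 745 and 877. This would inflate early values and could conceal a developmental increase.

The esterase must leave a feruloylated standard unchanged, and its dose must eliminate the 42 Da ladders from the youngest tissue. Because the extent of acetylation is poorly established across stages and cereals, adjacent sections will receive only xylanase to document it. All sections will carry equal amounts of internal standard.

A map will pass quality control when 743 and 875 are undetectable and 745 and 877 persist. Otherwise, the predicted M+2 contribution, approximately 10% of each residual parent, will be subtracted, and small remainders will be flagged as uncertain.

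The outcome will be the ratio of feruloylated to nonferuloylated signal. It will be interpreted as a relative measure, since ionization efficiencies differ.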